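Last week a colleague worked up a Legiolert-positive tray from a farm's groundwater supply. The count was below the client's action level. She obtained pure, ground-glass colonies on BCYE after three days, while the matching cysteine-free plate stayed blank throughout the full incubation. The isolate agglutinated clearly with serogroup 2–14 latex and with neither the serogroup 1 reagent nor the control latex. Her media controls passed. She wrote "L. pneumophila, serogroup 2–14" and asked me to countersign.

Her conclusion is sound, and I would sign it.

Conventional confirmation runs into trouble when an isolate with typical colonies grows slowly and sparsely without cysteine and also fails to react with latex. Some environmental L. pneumophila behave that way, so both tests can reject a true positive. Such an isolate should stay presumptive until mip qPCR or MALDI-MS identifies it.

Her cysteine-free plate stayed blank. The isolate shows the expected requirement, and its latex reaction agrees, so nothing is being wrongly rejected. The review can follow the normal steps.

First, match the plate labels to the tray and sample number, and check that both plates received the same inoculum and incubation. A blank plate means something only when its partner grew, as hers did.

Second, check the controls. The media performed properly, and the control latex stayed smooth, which argues against nonspecific clumping.

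Third, read the findings together. Ground-glass colonies that take several days to appear and require cysteine indicate Legionella, and the specific agglutination supports L. pneumophila in the 2–14 group. Latex can give misleading positives, so I would not accept it alone, but here the growth rate, morphology and nutrient requirement all support it.

Fourth, verify the most probable number against the counts of large and small positive wells, allowing for the volume tested and any dilution.

Fifth, compare that number with the action level. An exceedance would be a reason to seek agreement between qPCR and MALDI-MS, but this count is below it.

Finally, issue the count with her identification and state which confirmation tests were used. The serogroup should remain "2–14," because a pooled reagent cannot narrow it further. The report can go out today, and the supply continues on its usual monitoring schedule.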